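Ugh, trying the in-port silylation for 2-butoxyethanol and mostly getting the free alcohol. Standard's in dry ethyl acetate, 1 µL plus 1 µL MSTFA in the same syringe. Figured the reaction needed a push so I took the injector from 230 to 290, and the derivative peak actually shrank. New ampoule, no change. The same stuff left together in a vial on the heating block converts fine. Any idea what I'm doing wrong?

You're probably short of contact time, and extra heat makes that worse. MSTFA boils near 130 °C, so even at 230 °C it can flash off before reacting, and 290 °C also encourages backflash. Your vial result clears the reagents.

- Go much cooler, comparing 80, 100, 130 and 175 °C, since the benefit and best setting vary between setups. Check blanks for carryover. With a PTV, start near 60 °C and ramp at 2 °C/s to 250 °C, splitless for 2 minutes.
- Use a liner with deactivated wool and no pressure pulse, splitless for about a minute at fixed temperature.
- Try 0.5 µL of each to limit vapour volume, and use MSTFA with 1% TMCS to speed the reaction.

Judge conversion against your vial-derivatized standard at the same injected amount. Partial conversion is workable with a labelled internal standard. If it stays poor, use the vial at 60 °C for 20 to 30 minutes, or run the alcohol underivatized on a wax column kept free of MSTFA.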